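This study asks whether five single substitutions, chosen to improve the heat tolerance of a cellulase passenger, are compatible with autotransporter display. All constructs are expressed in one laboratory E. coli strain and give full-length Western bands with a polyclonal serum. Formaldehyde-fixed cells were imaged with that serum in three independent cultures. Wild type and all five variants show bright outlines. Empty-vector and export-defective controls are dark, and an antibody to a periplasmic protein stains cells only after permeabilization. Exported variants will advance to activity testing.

Score export directly from the existing images, and advance all five variants once routine quantification confirms the staining.

Serum staining becomes ambiguous when a mutant has a normal Western band but its cells are dark. A substitution can apparently alter the fold and hide the few epitopes available on fixed cells, even though the passenger is outside. Such a mutant needs a test independent of those epitopes. Here every variant stains, so the serum plainly recognizes each one, and positive staining of intact cells is good evidence of export. Protease shaving and new tagged constructs are unnecessary.

The analysis will proceed as follows.

1. Outline cells in the transmitted-light channel, so that brightness does not determine which cells are counted. Use images taken with matching exposure settings.
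2. Document the controls for each culture. These matter most, because the dark periplasmic and export-defective controls establish that antibody did not enter the cells. The empty-vector control establishes that the signal depends on the passenger.
3. Subtract local background from each cell's fluorescence. Set a positivity threshold from the negative controls, and apply it to all samples stained in that session.
4. Report the fraction of positive cells and their median fluorescence for each culture. Treat cultures as the replicates, and show wild type alongside the variants.
5. Call a variant exported when it is reproducibly above the negative controls, and record its full-length Western band as confirmation of expression.

The report will state which variants reach the surface. It will not convert modest brightness differences into export efficiencies, because intensity reflects antibody binding as well as protein amount. The planned activity assays will establish whether the displayed enzymes work and tolerate heat.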